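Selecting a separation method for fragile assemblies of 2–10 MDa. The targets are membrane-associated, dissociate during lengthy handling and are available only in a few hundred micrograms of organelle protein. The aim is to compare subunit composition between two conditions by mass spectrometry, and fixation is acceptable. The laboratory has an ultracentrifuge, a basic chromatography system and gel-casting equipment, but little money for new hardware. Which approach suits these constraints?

I would use mild cross-linking followed by large-pore blue native PAGE. It needs little material, uses equipment you own and separates both conditions side by side.

Treat intact organelles at about 1 mg/mL in amine-free buffer with 0.5–1 mM DSS or DSBU for 30 minutes at room temperature, then quench with 50 mM Tris. Check the dose and detergent on a small pilot with an untreated control, since fixation can reduce extraction. Solubilize with 4–6 g digitonin per g protein for 15 minutes on ice and clear at 10,000–20,000 g for 10 minutes.

Cross-linked chloroplasts resist digitonin, so extract those with 1% SDS at room temperature after 1 mM DSBU for two hours, letting the cross-links hold assemblies together. Omit Coomassie and put 0.1% SDS in the cathode buffer. This is unproven for other organelles, but worth piloting if targets stay in the pellet.

Load 50 µg per lane on a 3–8% gradient and run it cold, aiming for three biological replicates per condition. If the largest targets stall, use 2.5% acrylamide reinforced with 0.5% agarose. Cut 24–36 matching slices, including the well, digest with trypsin and align profiles on known complexes before comparing subunit ratios. Common native markers stop near 1.2 MDa, so larger masses will be approximate, and only apparent in SDS.

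The best alternative is GraFix, typically a 10–30% glycerol gradient containing 0–0.15% glutaraldehyde. Choose it if the assemblies will not enter a gel, accepting lower resolution and poorer peptide identification. Size exclusion is quicker, but it dilutes scarce samples and is only worthwhile if you can borrow a small, wide-pore column.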